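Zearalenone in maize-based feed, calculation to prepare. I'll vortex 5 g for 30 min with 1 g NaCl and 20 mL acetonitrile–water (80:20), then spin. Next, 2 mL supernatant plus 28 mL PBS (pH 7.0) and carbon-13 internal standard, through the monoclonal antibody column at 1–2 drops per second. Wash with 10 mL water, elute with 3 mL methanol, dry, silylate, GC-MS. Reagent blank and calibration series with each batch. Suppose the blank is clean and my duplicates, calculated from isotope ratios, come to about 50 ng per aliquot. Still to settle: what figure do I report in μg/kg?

The extraction uses 5 g in 20 mL, or 0.25 g of feed per mL, so the 2 mL aliquot represents 0.5 g. Dilution with PBS does not change that mass, because all 30 mL goes through the column.

Could the remaining acetonitrile weaken capture? The aliquot contains about 1.6 mL, which in 30 mL is roughly 5%, a level these columns normally tolerate. The carbon-13 standard also goes in before loading and binds like the native compound, so any breakthrough would remove both in proportion and leave their ratio unchanged. It does not affect the figure.

The isotope ratio likewise accounts for losses during washing, elution, drying and silylation, so no further recovery factor is needed for those steps. The blank is clean, so there is nothing to subtract.

The calculation is 50 ng ÷ 0.5 g = 100 ng/g. As a cross-check, the whole extract holds 500 ng from 5 g, and 1 ng/g equals 1 μg/kg.

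**Report about 100 μg/kg zearalenone in the feed.**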